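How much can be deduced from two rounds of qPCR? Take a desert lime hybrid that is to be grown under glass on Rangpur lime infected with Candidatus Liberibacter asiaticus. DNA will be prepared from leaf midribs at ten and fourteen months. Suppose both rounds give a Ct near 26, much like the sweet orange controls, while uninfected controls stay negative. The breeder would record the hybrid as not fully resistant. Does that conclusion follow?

Start from what produces the signal. The rootstock carries the bacterium, phloem sap moves it, and qPCR reports its DNA in whichever tissue was extracted. The meaning of a positive therefore depends on the tissue.

In Oceanian scions on infected Rangpur lime, stem tissue can be positive while leaves and forced regrowth are negative and budwood does not transmit. Those stems might hold bacteria that arrived and died, or living bacteria confined to patches. Since susceptible sweet orange also has positive stems, a stem result cannot tell the two kinds of plant apart.

Both explanations, however, describe a scion whose leaves stay negative. Leaves are where such a plant differs from sweet orange, so reproducibly positive leaves rule out full resistance on either account.

Here the DNA comes from midribs. A Ct near 26 lies well inside the positive range, which extends to 34. It appears on two dates, and the uninfected controls are clean. The conclusion follows directly, and the breeder should record the hybrid as not fully resistant.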